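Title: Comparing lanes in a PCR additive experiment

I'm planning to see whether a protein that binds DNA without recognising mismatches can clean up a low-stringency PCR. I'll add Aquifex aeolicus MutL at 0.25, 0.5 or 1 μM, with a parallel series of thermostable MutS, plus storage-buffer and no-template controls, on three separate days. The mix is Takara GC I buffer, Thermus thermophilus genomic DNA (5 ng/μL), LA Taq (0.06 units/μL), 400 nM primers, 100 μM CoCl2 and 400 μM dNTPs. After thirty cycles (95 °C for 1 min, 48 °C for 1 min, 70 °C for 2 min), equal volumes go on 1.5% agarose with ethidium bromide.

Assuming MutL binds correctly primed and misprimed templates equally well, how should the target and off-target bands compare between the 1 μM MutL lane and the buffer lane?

Genomic DNA at 5 ng/μL contains about 8 μM base pairs, or roughly 0.4 μM binding sites for an assumed 20 bp footprint. The primers add 0.8 μM of short strands. MutL at 1 μM is therefore plentiful enough to occupy much of the starting DNA, and a protein from this hyperthermophile should retain appreciable activity during cycling. Accumulating product could eventually outnumber it, but only after early amplification had been slowed. Equal binding gives it no basis for sparing correctly primed templates.

MutL also has an endonuclease activity that cobalt can support, so DNA damage could mimic inhibition by binding. However, much of the 100 μM cobalt will be complexed by the 1.6 mM total dNTPs, and nicking would have to disable a substantial fraction of strands each cycle to compete with copying. It is probably secondary and would not recognise mispriming either.

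Relative to buffer, the 1 μM MutL lane should most likely show target and off-target bands fading together, possibly to invisibility, with no mismatch-specific enrichment of the target. The extent depends on binding at cycling temperatures. Faint or long products may disappear first, so the useful comparison is the ratio of target to off-target signal across doses, alongside the MutS series.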